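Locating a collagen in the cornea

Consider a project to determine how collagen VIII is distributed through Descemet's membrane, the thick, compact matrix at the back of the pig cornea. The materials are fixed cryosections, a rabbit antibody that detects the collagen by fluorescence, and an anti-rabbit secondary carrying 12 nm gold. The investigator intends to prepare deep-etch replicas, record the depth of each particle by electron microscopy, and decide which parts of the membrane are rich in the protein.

Particle counts depend on the detection reagents as well as on the protein. In mouse kidney cryosections, a rabbit antibody to agrin's C-terminal end followed by 12 nm gold barely labels the glomerular basement membrane, although fluorescence shows agrin readily. An unconjugated antibody placed between primary and gold, called a bridge, reveals two agrin layers there. If corneal collagen is similarly underlabeled, a rich zone could be scored as empty, so begin by comparing both methods.

1. Collect adjacent sections, about 200 nm thick, on coverglass. Assign them to bridged labeling, unbridged labeling and a no-primary control for each. Work at room temperature except overnight.
2. Refix the thawed sections for 20 minutes in 4% paraformaldehyde, wash, and quench with 50 mM glycine in phosphate-buffered saline (PBS).
3. Block overnight at 4°C with 2% IgG-free bovine serum albumin in PBS. Exclude goat serum, whose IgG would capture anti-goat gold.
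4. Incubate with primary in blocker overnight at 4°C, then give three 20-minute PBS washes.
5. Cover the bridged set with unconjugated goat anti-rabbit IgG and wash again. Start with two to three hours at the fluorescent secondary's concentration, and titrate later.
6. Apply 12 nm gold at 1:15 in blocker for two hours, using anti-goat on bridged sections and anti-rabbit on the rest.
7. Give three 10-minute washes, fix in 2% glutaraldehyde, and prepare the replicas.
8. Count particles per length of membrane.

Should both methods fail, test each conjugate on an exposed antigen with a rabbit primary, bridging where required. Replace reagents that fail. If they work, reconfirm the primary by fluorescence and try smaller gold.

Antibody size suggests that a bridge adds up to roughly 10–15 nm between target and particle. Therefore keep the unbridged method if it gives a clear pattern above background, and adopt the bridge if only the bridged sections do.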